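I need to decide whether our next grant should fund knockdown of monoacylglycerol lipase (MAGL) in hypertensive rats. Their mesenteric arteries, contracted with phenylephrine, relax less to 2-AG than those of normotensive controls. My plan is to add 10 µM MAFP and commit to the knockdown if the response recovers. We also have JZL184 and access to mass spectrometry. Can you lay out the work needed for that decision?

An apparent recovery at 10 µM could send your grant after the wrong target. MAFP reportedly relaxes rat mesenteric arteries on its own above 30 nM, as does JZL184 above 300 nM. You would score that lost tone as rescue, and restoring it with phenylephrine would leave the ambiguity.

First, establish a usable concentration in both strains, because the evidence for those ceilings is sparse. With cyclooxygenase and nitric oxide synthase blocked, contract segments submaximally and expose them only to vehicle, 30 nM MAFP or 300 nM JZL184. Watch for the length of an entire curve. Go lower if either inhibitor weakens tone in either strain.

Second, pretreat fresh segments at those concentrations for 40 minutes, allowing covalent inhibition to build. Run cumulative 2-AG curves from 1 nM to 10 µM alongside vehicle controls.

Third, express relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Use pEC50 for curves that level off and area under the curve otherwise. Compare the inhibitor's effect between strains, since normal arteries should also show enhancement.

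Fourth, check specificity. Neither drug should enhance anandamide responses. Either 3 µM capsazepine or a 30-minute treatment with 10 µM capsaicin followed by washout should almost remove the 2-AG response, confirming dependence on sensory nerve TRPV1. Relaxation from the product arachidonic acid persists after capsaicin.

Fifth, give arterial homogenates 1 µM deuterated 2-AG for 20 minutes and quantify the labeled 2-AG plus 1-AG left. Effective inhibition should preserve substrate that otherwise largely disappears. These low concentrations do not guarantee complete blockade, so try longer exposure first if protection is poor.

The knockdown has a sound rationale if both inhibitors improve the response without lowering tone themselves. Rescue by MAFP alone could involve other hydrolases, while no rescue despite verified inhibition argues against the investment.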